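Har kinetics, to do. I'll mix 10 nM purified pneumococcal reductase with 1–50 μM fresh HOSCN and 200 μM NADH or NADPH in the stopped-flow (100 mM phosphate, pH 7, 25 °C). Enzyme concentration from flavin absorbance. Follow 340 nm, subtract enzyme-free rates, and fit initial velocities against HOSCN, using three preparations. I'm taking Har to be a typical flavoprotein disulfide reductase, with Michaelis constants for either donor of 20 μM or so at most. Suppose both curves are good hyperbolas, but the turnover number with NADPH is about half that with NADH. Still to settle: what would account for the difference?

The fitted turnover numbers are extrapolated to saturating HOSCN at a fixed donor concentration, so the first question is whether 200 μM NADPH could simply be too little. With a Michaelis constant of 20 μM at most, the enzyme runs at no less than 200/220, or about 91%, of its limiting rate. Even if NADH were fully saturating, that would leave NADPH only about 9% behind. To halve the rate, the NADPH constant would have to be roughly 200 μM, ten times my assumed upper limit. Donor consumption changes little, since I am using initial velocities and even complete reduction of 50 μM HOSCN would leave about 150 μM. Undersaturation does not explain a twofold gap.

The comparison is otherwise well matched. NADH and NADPH have essentially the same extinction coefficient at 340 nm, each has its own background subtracted, and any error in enzyme concentration cancels within a preparation.

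That leaves the catalytic cycle. The donor reduces FAD, the flavin reduces the active-site disulfide, and the resulting thiols reduce HOSCN. The two donors have nearly identical redox potentials and should generate the same reduced enzyme, so the HOSCN chemistry should be shared. They differ by the 2′-phosphate of NADPH, which can alter how the nucleotide sits in its site and how readily it leaves. If the cycle is a simple ping-pong one, kcat/Km for HOSCN should be similar with both, and the apparent Km for HOSCN should be about half as large with NADPH.

I will report the difference as a real, roughly twofold preference for NADH in turnover. The likeliest cause is a slower donor-dependent step with NADPH, either hydride transfer to FAD or release of NADP+, although these steady-state fits do not distinguish between the two.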